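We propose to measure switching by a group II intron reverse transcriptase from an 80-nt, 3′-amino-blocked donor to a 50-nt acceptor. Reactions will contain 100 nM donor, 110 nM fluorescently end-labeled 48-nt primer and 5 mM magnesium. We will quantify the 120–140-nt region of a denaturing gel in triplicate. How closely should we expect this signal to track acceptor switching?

Expect it to be a ceiling on products with a single switch to the acceptor, however well the triplicates agree, and to miss repeated switches that run above the window. The proposal defines its product by a migration window, and a window collects everything that travels at that speed. Chromatographers meet this when unwashed glass vials add a peak, probably released from the surface, almost on top of arginine, making dilute samples read high.

Here the reaction supplies its own extra material. The enzyme can jump to internal sites or the end of another donor, block notwithstanding. Unannealed primer can apparently start at a donor's end too, giving about 128 nt. These products lack acceptor but would inflate its apparent use, by an amount nobody can specify beforehand.

Please add a no-acceptor lane, but regard subtraction as approximate, since the templates can compete for enzyme. Excise each longer region, amplify it independently of acceptor sequence, and obtain roughly 100 independent reads. Multiply its intensity by the fraction showing a properly primed, complete donor copy followed by acceptor, and count only that as acceptor switching.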